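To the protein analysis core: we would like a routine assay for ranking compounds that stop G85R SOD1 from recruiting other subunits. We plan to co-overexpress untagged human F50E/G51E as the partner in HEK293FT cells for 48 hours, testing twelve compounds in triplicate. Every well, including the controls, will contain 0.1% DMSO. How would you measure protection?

Solvent effects needn't confuse the ranking, since DMSO is matched throughout. The harder matter is that your reporter is itself a mutant protein. If a reporter can aggregate without the process being inhibited, even a perfect inhibitor leaves signal behind. In a standard pelleting assay, you could discard a true recruitment blocker because the monomer still sediments, and favour a compound that merely keeps the monomer soluble.

That background is substantial here. F50E/G51E folds almost normally as a pure protein, but after two days of overexpression in your cells, its detergent insolubility rivals that of the ALS mutant A4V. The missing dimer contact is probably part of the reason. Diffuse images of its fluorescent fusions say nothing reliable about this.

We suggest a pilot with monomer alone, measuring pellet divided by supernatant against wild-type and A4V standards. Unless it approaches wild type, don't rank by pellet bands. Try scoring fluorescent monomer retained in mutant inclusions after 30 minutes in 0.1% saponin, applied before fixation. Test each fusion alone and both tag arrangements first, and begin ranking compounds only if retention survives the swap.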